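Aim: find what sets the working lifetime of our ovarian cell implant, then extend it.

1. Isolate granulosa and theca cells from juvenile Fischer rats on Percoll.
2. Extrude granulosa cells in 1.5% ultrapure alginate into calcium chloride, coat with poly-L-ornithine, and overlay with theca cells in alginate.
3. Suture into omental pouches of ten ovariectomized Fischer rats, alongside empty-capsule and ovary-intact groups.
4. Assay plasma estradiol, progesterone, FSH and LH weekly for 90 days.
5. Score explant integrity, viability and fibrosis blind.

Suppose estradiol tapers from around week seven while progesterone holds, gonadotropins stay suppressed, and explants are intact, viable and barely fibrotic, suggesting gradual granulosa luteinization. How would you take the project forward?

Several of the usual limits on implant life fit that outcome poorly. Syngeneic, viable cells in barely fibrotic capsules argue against rejection, starvation and overgrowth. Luteinization isn't established either, since progesterone hasn't risen and nothing here measures it directly. Before blaming the cells, I'd ask which part of the implant has gone unexamined.

The gel is scored only for staying in one piece. It is a calcium-rich matrix bathed for weeks in phosphate-containing tissue fluid, which gives calcium phosphate an opportunity to deposit. A slowly mineralizing or stiffening capsule could look intact and keep its cells alive while altering how they work, and gradual buildup would suit a taper starting around week seven. That mechanism is unproven, and I can't say why progesterone would be spared. Results also vary between labs, with some calcium-gelled implants holding estradiol for months, so you need to check your own. However, swapping the crosslinker is much simpler than re-engineering granulosa cells, and strontium also gels alginate.

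I'd next run strontium-gelled capsules beside otherwise identical calcium ones, each with matched empty controls, following estradiol weekly through day 90 and comparing slopes after day 40. Add a mineral stain such as von Kossa on early and late explants. If only the calcium group mineralizes and fades, take strontium forward. If both fade, luteinization and other cellular causes become the leads to pursue.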